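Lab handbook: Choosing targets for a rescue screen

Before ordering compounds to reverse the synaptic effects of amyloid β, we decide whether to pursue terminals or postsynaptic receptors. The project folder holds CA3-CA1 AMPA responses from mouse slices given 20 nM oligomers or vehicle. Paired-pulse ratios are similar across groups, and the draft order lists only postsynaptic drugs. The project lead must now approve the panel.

1. Keep presynaptic candidates for now. A flat ratio leaves altered release possible, and dropping them could misdirect the entire screen.
2. Base the decision on FM1-43 unloading or pHluorin imaging at the screening dose. These report release without relying on AMPA receptors. Dose matters because release can rise at 10–20 nM yet fall at 400 nM.
3. Back this up by repeating the recordings with 100 µM cyclothiazide in both groups. It blocks desensitization, which oligomers may induce at rest, biasing the ratio upward and concealing extra release. Divide the mean second slope by the mean first slope, and compare changes from baseline between groups.
4. Run time-matched slices without cyclothiazide to separate its own action from drift. The concealment explanation has not been replicated, and laboratories differ on whether desensitization ordinarily reduces the ratio, so we need to check locally.
5. Include presynaptic compounds if imaging shows altered release, even when the ratio disagrees. If release rises, try a CaV2.1 blocker, which should prevent the increase if those channels drive it.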